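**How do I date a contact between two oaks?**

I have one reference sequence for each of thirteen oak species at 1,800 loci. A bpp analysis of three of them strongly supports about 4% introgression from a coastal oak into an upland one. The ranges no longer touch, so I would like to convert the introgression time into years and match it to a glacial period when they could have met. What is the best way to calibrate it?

**Best answer:** Most people would first divide the estimated time by a yearly mutation rate. That date only means something if the event is real. With one sequence per species, decisive support for 4% can disappear, and even return, as you add species or model other gene flow. Swapping the third oak is not enough to check this.

Start thirteen-species runs on a fixed tree, using two random halves of the loci. Identify major exchanges elsewhere, including between sisters and ancestors. Meanwhile, run alternative triplets and sets of about five containing those lineages. Fit the five- and thirteen-species sets with and without the major exchanges.

With a uniform prior, compute B ≈ ε/Posterior(φ<ε) for each direction at ε=0.01, then 0.001. Values above 100 support the event, and values of 0.01 or less reject it.

Calibrate the time only if support persists throughout, including with all thirteen oaks. If verdicts conflict, report the contact as unresolved and leave it undated. How often such conflicts occur is unknown, and the largest run is not automatically correct.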